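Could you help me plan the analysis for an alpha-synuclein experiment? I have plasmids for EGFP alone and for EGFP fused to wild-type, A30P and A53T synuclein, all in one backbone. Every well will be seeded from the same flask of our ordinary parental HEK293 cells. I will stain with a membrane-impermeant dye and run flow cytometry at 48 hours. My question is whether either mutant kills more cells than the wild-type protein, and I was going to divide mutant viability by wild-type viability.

Your ratio suits this question. Dividing by a control construct causes trouble when you compare lines that differ in protein quality control, such as a knockout and its rescue. The control may then kill only the weaker line, shrinking its denominator and disguising the difference between them. Your wells all come from one flask of parental cells, so both mutants share one background and one denominator. Any cost of expressing ordinary synuclein is exactly what you mean to compare against.

Go ahead as follows.

1. Seed replicate wells at equal density, and transfect each plasmid with the same amounts of DNA and reagent. Set aside the usual unstained and single-colour samples for setting up the cytometer.

2. At 48 hours, collect the floating cells together with the attached ones, so that you do not discard the dead cells with the medium. Add the dye.

3. Exclude debris and doublets, then apply the same EGFP-positive gate to every transfected sample. Record V, the fraction of those cells that exclude dye.

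4. Check that the three fusions give similar transfection rates and brightness, since a more abundant protein could appear more harmful through dose alone.

5. Average the replicate wells, and calculate V(A30P) / V(wild type) and V(A53T) / V(wild type) for that run. Show the raw viabilities too, including EGFP alone.

6. Repeat on at least three separate days. Treat each day as one replicate, report the ratios with confidence intervals, and allow for making two comparisons against a shared control.

A ratio reliably below one means that the mutant is more toxic than wild-type synuclein in these cells. A ratio near one means that you detected no extra toxicity from the mutation at this time point. You need no further baseline for either conclusion.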